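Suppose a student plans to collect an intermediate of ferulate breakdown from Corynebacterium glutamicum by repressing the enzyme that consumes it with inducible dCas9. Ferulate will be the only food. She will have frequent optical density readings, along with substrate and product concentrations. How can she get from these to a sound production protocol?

A growth curve sums all the cells present, so its slope reflects the population and conditions at that moment. The local rate is μ = ln(OD₂/OD₁)/(t₂ − t₁), using blanked readings over a short window.

Conditions change as cells accumulate, so rates must be compared at equal density. Existing enzyme persists after repression begins, so the comparison must span several doublings. Population and conditions also depend on the culture's history, so routine induction at inoculation samples only one possible outcome.

Indeed, for pcaIJ in P. putida on p-coumarate, inducing as growth begins lowers minimum μ and raises product yield. The reason is unsettled. Induction during lag may enrich weakly repressed, fast-growing cells, but this is conjecture, and the lower minimum could reflect scarce substrate, scarce oxygen or acidity. Neither account changes the procedure, though the benefit needs checking in Corynebacterium.

She should therefore induce replicates at both stages, each with non-targeting controls, track μ for at least three doublings beyond the later addition, and measure yield once ferulate is gone. She should adopt whichever timing yields more by a margin exceeding replicate variation.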